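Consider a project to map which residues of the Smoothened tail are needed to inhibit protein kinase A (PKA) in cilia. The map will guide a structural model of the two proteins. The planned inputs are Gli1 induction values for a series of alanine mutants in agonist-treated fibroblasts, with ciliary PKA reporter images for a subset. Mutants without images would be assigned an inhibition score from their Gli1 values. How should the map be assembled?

**From mutant phenotypes to structural models**

A residue needed for transcription is not necessarily needed for reporter suppression. In SAG-treated fibroblasts with inducible Smoothened, both A635S and W622A/R632A/R633A fail to induce Gli1. The first suppresses the forskolin-stimulated reporter less than wild type, but the second still suppresses it. Filling in scores from Gli1 would treat them alike and pass that error into the model.

Every mapped mutant therefore needs both measurements, with and without agonist, alongside null and wild-type cells with the ciliary levels of expressed Smoothened matched across lines. Laboratories obtain differing results, so even familiar mutants should be checked locally. Use an intermediate forskolin response that H89 blocks, segment cilia on the reporter's GFP, and divide background-subtracted phosphorylation by background-subtracted GFP. Proceed only when treated wild type differs from null.

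Retained suppression does not prove normal PKA binding either. The triple mutant might inhibit PKA partially or disrupt a separate step, and the cause remains unknown. Draw separate maps for suppression and transcription, leave unmeasured entries blank, and treat neither map as proof of a binding contact.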